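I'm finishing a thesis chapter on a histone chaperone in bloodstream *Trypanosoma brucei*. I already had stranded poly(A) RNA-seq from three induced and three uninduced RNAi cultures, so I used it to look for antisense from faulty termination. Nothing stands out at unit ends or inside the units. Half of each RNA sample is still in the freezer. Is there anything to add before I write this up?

Use that frozen RNA to make stranded, random-primed, rRNA-depleted libraries. A defect resembling H4v loss can roughly double antisense across entire units in depleted RNA while leaving poly(A) data nearly flat. Within each preparation, divide induced by uninduced antisense, expressed per million mapped reads. Avoid normalizing to unit interiors, which would cancel the rise. Present both datasets, since depletion brings about 10–100 times more baseline antisense and misses the local peaks that poly(A) selection shows when base J is lost. Neither preparation alone can establish normal termination.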